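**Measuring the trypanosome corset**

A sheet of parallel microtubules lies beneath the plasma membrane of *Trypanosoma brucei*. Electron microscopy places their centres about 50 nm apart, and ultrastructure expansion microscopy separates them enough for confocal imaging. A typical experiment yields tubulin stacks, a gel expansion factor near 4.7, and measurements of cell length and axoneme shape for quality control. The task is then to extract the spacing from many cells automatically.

Let the corset itself determine the analysis window. Its expanded period is about 300 nm, an apparent sixfold enlargement, although the gel predicts 235 nm. This happens even when cell length tracks the gel and axonemes stay circular, probably because structures of different composition expand differently. A tight window around the prediction can therefore miss the peak.

Select about ten patches lying flat near the coverslip, and average only the planes containing the microtubule layer. In each two-dimensional Fourier transform, search perpendicular to the microtubules over 0.8–2 times the predicted period. Note the limits of the dominant band, converting with period = 1/frequency. An inverse transform of that band should show the stripes, while one of the remainder should largely lack them.

Only then fix the automated window, centred on the measured mean and covering the variation between patches. Roughly 240–380 nm is typical. Report period divided by native spacing beside the gel factor. The 300 nm figure rests on limited evidence from one protocol, so your own patches take precedence.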